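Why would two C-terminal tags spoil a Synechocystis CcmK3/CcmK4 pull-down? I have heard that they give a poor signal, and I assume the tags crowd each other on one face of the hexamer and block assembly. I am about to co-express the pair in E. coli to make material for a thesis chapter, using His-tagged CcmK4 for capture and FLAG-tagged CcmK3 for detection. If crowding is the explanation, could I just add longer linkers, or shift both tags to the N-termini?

**Best answer:** The effect is real, but its cause is unknown. With both C-termini tagged, you recover less CcmK4 and see a weaker CcmK3 band. Tagging both N-termini also lowers the signal, so that switch is not the solution.

Crowding has not been shown, and the tags need not interact at all. Each protein might just have one end that tolerates a tag badly. If those were the C-terminus of CcmK4 and the N-terminus of CcmK3, each same-end design would include one bad choice. CcmK4 with a C-terminal tag does run as several bands, perhaps from proteolysis, but it still gives a clear signal when paired with itself, so that doesn't settle the matter.

Longer linkers would be a guess, and there is already a design that works:

1. Fuse His4 to the N-terminus of CcmK4 and FLAG to the C-terminus of CcmK3, with a T7 promoter and terminator for each gene.

2. Set up His-tagged CcmK4 with FLAG-tagged CcmK4 as your positive control. For the negative, make bait and partner in different cultures and combine the pellets ahead of lysis.

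3. Grow at 37°C, then induce for three to four hours with 0.2 mM IPTG.

4. Capture the bait, keeping samples of lysate, soluble fraction and eluate. Analyze them with a protein stain and an anti-FLAG antibody.

5. Check that intact CcmK4 was recovered, then read the blot. You should see an intense CcmK3 band, below the positive control in strength and absent from the negative.

This preparation contains real mixed hexamers, most likely with one CcmK3 to five CcmK4 in the majority, together with hexamers of CcmK4 alone. Which tagging scheme comes closest to the behavior of untagged proteins remains open.

In your chapter, say that you chose the tag positions for their stronger signal and leave the mechanism unassigned. Skip the linkers and clone N-terminally His-tagged CcmK4 with C-terminally FLAG-tagged CcmK3.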